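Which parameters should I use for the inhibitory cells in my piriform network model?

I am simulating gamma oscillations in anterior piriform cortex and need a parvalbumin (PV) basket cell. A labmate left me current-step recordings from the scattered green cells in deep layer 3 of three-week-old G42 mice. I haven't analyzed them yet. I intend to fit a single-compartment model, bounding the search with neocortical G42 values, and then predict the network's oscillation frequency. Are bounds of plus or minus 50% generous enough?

Fit your basket cell to piriform PV-Cre recordings instead. Where a line labels sparsely, it may be marking another cell type, and piriform G42 cells are not fast-spiking. Expect roughly 450 MΩ, 1 ms spikes and adapting trains peaking near 70 Hz, versus 75 MΩ, 0.4 ms and 190 Hz for local PV cells. Your bounds would exclude these neurons, while looser ones would put the wrong neuron in your network. Evidence is limited and comes from young mice, so check resistance, spike width and adaptation in your labmate's files.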